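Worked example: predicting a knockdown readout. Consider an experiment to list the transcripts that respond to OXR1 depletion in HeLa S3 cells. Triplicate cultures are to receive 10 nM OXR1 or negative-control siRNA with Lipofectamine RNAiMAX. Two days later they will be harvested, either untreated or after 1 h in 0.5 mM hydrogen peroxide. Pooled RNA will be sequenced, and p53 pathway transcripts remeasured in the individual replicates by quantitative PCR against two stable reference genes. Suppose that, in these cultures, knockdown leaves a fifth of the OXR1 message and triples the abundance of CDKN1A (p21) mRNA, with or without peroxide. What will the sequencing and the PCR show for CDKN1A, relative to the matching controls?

Standard RNA sequencing and quantitative PCR were built around intact cellular mRNA. They rely on the transcript being captured and identified reliably, and on a stable baseline for normalisation. Your cultures fit those assumptions: CDKN1A is an ordinary polyadenylated transcript, readily measured in HeLa, and you have two stable reference genes. Distorting the sequencing ratio substantially would take a broad shift in the transcriptome between knockdown and matching control, which nothing here suggests.

The unusual feature of HeLa is its HPV18 E6 protein, which promotes p53 degradation. Reading CDKN1A as a sign of normal p53 signalling assumes regulation that these cells lack, and OXR1 depletion could conceivably act by altering E6. That bears on why the transcript rises and whether it would do so in other cells. It cannot change this prediction, because you have specified that the mRNA triples in these cultures, and both methods measure it whatever the cause.

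Pooling removes the information about variation between cultures from the sequencing, but equal contributions of RNA preserve approximately the mean abundance. Your PCR on the individual replicates supplies that missing variation for CDKN1A.

You should see about threefold more CDKN1A in knockdown than in the matching control by both methods, with and without peroxide. That is a log2 fold change of about 1.6 in the sequencing and a reference-normalised threshold cycle about 1.6 cycles earlier in the PCR, assuming near-perfect efficiency. OXR1 should read about 0.2 of control. Peroxide may raise CDKN1A in both groups, but the knockdown-to-control ratio will remain near three.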